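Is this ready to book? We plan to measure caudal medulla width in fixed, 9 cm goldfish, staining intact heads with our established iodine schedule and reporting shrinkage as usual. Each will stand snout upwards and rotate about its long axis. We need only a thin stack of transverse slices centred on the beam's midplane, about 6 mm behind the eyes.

These specimens will contain two very strong absorbers, and such objects harden the X-rays crossing them, spoiling the slices reconstructed from those rays. Here they are the iodine-laden lenses, which can falsely darken brain near the orbits. For forebrain work we'd have you remove them before staining, through small cuts at the corneal edge, with the eye cups retained.

To affect your widths, though, a lens would have to lie on a ray passing through your slices. With that mounting, both remain above those rays throughout the rotation. Any orbital streaking will fall outside your measurement.

Please book the session, keep the eyes and skull intact, and follow your usual stain changes.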